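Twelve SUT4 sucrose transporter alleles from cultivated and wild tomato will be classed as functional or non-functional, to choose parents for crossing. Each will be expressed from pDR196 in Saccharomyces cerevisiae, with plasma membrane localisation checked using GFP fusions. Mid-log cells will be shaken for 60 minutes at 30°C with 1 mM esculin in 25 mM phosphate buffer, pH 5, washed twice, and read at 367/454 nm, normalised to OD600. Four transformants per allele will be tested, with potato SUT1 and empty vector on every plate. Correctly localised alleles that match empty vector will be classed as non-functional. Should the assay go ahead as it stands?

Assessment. The classification rests on a negative result, so the question is what else could leave a working allele at the empty-vector level. One possibility is that the cells lose their driving force during an hour without glucose, since uptake depends on the proton gradient. However, the external pH of 5 helps sustain that gradient, mid-log cells retain some reserves, and any serious collapse would also suppress potato SUT1. The incubation can stand.

Signal could also decay before reading, through leakage or hydrolysis of esculin. The glucoside crosses membranes poorly, two washes are brief, and SUT1 again reports on general losses. Mistargeting is a more specific concern, because SUT4 proteins often reside at the tonoplast, but the GFP check addresses this and only correctly localised alleles receive a negative call.

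What remains is the assumption that esculin uptake represents sucrose uptake in this clade. Potato SUT1 is a type I transporter, a group that accepts a broad range of glucosides, including esculin. SUT4 belongs to type III, whose selectivity differs, and good esculin transport cannot be assumed for the tomato protein. Its generally lower substrate affinity could further weaken the signal at 1 mM, though laboratories report mixed results on whether SUT4 is detectable at that concentration. A fully competent allele could therefore reach the plasma membrane and match empty vector while SUT1 fluoresces brightly. Four transformants would simply reproduce that error, and useful parents would be discarded. Nothing on the plate demonstrates that a functional SUT4 is detectable.

The assay should not go ahead as the basis for classification. With only twelve alleles, the same constructs should instead be scored by short radiolabelled sucrose uptake assays in an invertase-deficient strain lacking endogenous sucrose uptake, retaining the existing controls and localisation check. The one precaution is to establish that a reference tomato SUT4 gives uptake clearly above empty vector before any allele is called non-functional. Failure with esculin is a substantial risk rather than a certainty, but confidence is high that the present controls could not reveal it.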